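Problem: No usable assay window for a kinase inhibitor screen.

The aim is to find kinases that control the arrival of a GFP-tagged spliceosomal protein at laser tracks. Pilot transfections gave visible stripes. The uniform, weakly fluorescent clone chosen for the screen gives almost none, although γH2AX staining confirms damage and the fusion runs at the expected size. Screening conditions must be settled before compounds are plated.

Likely cause: Splicing may occupy nearly all the fusion in this clone, whereas transfection supplied spare molecules. More laser power would leave that shortage unresolved.

Action: First compare the clone with cells two to four times brighter, logging brightness before damage. Then pretreat the clone for about an hour with vehicle, 50 μM DRB or 100 nM spliceostatin A. Avoid day-long dosing, which can deplete repair proteins.

Image at once and calculate background-subtracted R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Judge rises above one (recruitment) and dips below it (exclusion) against undamaged regions and GFP alone.

Stripes with higher expression and both drugs suggest limited availability. This explanation has narrow support, so check that the drugs accelerate photobleaching recovery in undamaged nuclei.

For the screen: If the checks agree, use a moderately brighter clone within a fixed brightness range. Retest hits for mobility, because compounds that inhibit transcriptional or splicing kinases may strengthen stripes simply by releasing protein. Greater mobility with weaker recruitment at comparable damage suggests loss of transcription-dependent sites. Validate conclusions on the endogenous protein.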